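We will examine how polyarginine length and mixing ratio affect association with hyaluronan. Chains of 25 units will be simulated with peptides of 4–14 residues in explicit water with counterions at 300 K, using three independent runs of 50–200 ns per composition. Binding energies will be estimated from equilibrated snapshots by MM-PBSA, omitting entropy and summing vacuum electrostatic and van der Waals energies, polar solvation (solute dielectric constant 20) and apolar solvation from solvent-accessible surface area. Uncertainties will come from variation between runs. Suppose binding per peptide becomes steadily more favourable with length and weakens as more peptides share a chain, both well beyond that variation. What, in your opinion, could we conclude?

I first ask what this calculation would give for any oppositely charged chains. Each added arginine brings more charge and contact area, so the energy per peptide should improve with length. Adding peptides progressively neutralises hyaluronan and crowds it, so the average should weaken. Both trends are physically sensible, but neither demonstrates specific recognition.

Could omitted entropy overturn them? Longer peptides lose more conformational freedom but release more counterions. These terms could substantially change the slopes, though I doubt they would reverse either direction.

The dielectric treatment worries me more. Coulomb attraction and desolvation are large, opposing terms. If the vacuum term uses a dielectric of 1 while polar solvation uses 20, they no longer balance, leaving an artificial attraction potentially many times the real binding energy. It would follow both trends and reproduce across runs. Some programs scale both terms consistently, so I'd check that setting.

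With consistent dielectrics, I'd conclude that the model supports stronger association for longer peptides and competition at higher loading, as expected from multivalent electrostatic binding. I'd treat that as a qualitative ranking and compare energies per arginine at matched charge ratios. I wouldn't derive binding constants or saturation ratios without free-energy calculations or titrations.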